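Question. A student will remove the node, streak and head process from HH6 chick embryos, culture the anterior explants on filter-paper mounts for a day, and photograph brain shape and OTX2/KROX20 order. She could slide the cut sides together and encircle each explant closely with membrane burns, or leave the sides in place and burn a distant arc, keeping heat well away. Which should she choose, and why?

Model answer. The options differ in how much freedom they give a divided tissue. Separated parts go on growing along their own paths, so where space is available, movement alone can rearrange a correctly specified pattern.

The distant arc allows the explant to spread and the slot to stay open. The neural plate halves then meet at the front and protrude rearwards into the gap. Her photographs would often show an inside-out brain with OTX2 posterior to KROX20, wrongly suggesting a loss of polarity information.

She should choose the first option, because a healed midline keeps the brain correctly oriented. She should clear away fluid, make the edges touch, and burn a close, complete ring at about 250°C, finding a non-scorching distance in pilots. Closure and tight confinement have only been tested together, so she should use both.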